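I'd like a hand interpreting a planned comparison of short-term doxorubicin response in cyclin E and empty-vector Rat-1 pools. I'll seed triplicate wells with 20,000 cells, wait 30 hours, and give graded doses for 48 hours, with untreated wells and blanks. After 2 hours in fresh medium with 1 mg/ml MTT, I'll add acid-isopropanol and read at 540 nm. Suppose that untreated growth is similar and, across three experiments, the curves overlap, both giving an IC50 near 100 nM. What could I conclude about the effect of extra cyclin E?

The signal begins with the cells still attached after 48 hours of drug. Detached cells leave with the old medium, the remaining cells reduce MTT to formazan, and acid-isopropanol dissolves that product for reading. The medium change also removes nearly all free doxorubicin, whose absorbance at around 100 nM would be negligible anyway. Acidification suppresses phenol red interference, and blanks remove the remaining background. A constant fractional loss of formazan cancels when each pool is normalised to its own untreated wells.

The first place where information could be lost is the conversion from cells to formazan. Doxorubicin-arrested cells can enlarge and keep reducing MTT, so the signal can overstate cell number and cannot separate arrest from death. Extra cyclin E might alter that balance. To conceal a substantial difference in sensitivity, however, a change in signal per cell would have to offset the change in cell number closely across the dose range. That is possible, but much less likely than similar responses in the two pools.

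The second is a ceiling in the untreated wells. Over 78 hours, 20,000 Rat-1 cells could become roughly 200,000–400,000, which would overgrow a 96-well plate but is manageable in larger wells. Crowding or an off-scale absorbance would compress the top of the curves and shift the absolute IC50, so the wells should be large enough to keep controls growing and the signal linear. Even so, a severalfold difference in sensitivity should still separate the descending parts of the curves. Similar untreated growth also removes the main reason that equally sensitive lines can appear different in this assay.

Provided the pool does overexpress cyclin E, the supported conclusion is that extra cyclin E has no detectable effect on the 48-hour doxorubicin response of Rat-1 cells as measured by MTT, with an IC50 near 100 nM in both pools. That value describes a halving of viable-cell metabolic signal. Mode of death and long-term colony-forming survival remain separate questions.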